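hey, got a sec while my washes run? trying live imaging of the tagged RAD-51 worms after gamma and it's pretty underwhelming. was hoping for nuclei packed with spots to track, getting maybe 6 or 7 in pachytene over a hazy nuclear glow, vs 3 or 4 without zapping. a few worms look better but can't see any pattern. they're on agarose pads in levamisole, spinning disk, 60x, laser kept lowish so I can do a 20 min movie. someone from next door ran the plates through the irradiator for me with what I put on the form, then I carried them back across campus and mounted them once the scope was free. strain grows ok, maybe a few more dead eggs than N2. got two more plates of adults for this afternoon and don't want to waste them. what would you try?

My best bet is the tag. Tagged RAD-51 often loads poorly, which fits the haze and extra dead eggs. Dose and timing are unchecked too, so I'd use one plate to separate these before committing the second.

1. Ask your neighbor what dose was actually delivered, including units, since 100 rad is only 1 Gy. A dose calculated from breaks per Gy may be too low, as fixed N2 at one hour can show only a third of the predicted foci in mid pachytene. Try 30 Gy. Around 50 to 75 Gy should give plenty, but may shift where foci sit along chromosomes. Yields vary between labs and strains, so check your own counts.

2. Keep some worms unirradiated, book the scope and note the exposure time. Mount fresh worms at about 1, 2 and 4 hours, because varying delays and time on the pad could explain your better animals.

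3. Before any movie, take one bright stack at 0.3 micrometer steps in the gonad arm nearest the coverslip. If many more spots appear, you're short of signal, so use more light and fewer time points.

4. Fix some siblings for RAD-51 antibody staining, alongside irradiated N2 if you have any. Plenty of foci in N2 alone implicates the tag, plenty in both points to live detection, and few in both suggests dose or timing.

Use plate two with whatever worked best. If nothing helps, keep it for propagating the strain and cross to N2, since an untagged copy often improves loading. Tagged RPA-1 is a good fallback for following resected breaks.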